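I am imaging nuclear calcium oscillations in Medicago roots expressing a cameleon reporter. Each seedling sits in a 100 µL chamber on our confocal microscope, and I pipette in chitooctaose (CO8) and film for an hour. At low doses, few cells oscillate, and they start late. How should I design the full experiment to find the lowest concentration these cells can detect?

Your cells probably see a falling dose. Chitinases from Medicago roots can remove roughly half the CO8 in 10 minutes, and fragments shorter than four residues trigger no oscillations. Filming longer or scoring more nuclei cannot restore that lost stimulus.

Incubate each root for 30 minutes in 1 mM acetazolamide to inhibit the chitinases. Then apply CO8 in solution that also contains 1 mM acetazolamide, and leave it there throughout imaging. This second addition matters because living roots continue releasing enzyme. Oscillations should begin sooner and appear at lower doses.

Run the same doses on separate roots with solvent alone, matching pH, chamber volume and DMSO. Aim for 0.1% DMSO and make sure the inhibitor dissolves. Include acetazolamide without CO8, which should cause no oscillations. Since the drug also acts on carbonic anhydrases, check whether it alters a non-chitin response, such as that to flg22.

Report the delay and the fraction of responding cells at each dose for both conditions. The protected threshold should lie closer to the cells' own, but call it apparent because some breakdown continues.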